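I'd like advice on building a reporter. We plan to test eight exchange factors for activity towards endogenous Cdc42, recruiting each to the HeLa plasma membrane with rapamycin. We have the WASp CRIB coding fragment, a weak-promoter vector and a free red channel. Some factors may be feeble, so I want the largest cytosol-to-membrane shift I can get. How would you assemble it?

Wanting more signal from a modest binder usually leads people to string copies together. But a shift needs a low starting point as well as a high finish, and repetition may strengthen background binding enough to raise the start. With WASp, the background might come from its affinity for phosphoinositides, though this is conjecture. You would probably lose range, and your feebler factors could be scored as inactive.

Avoid two CRIBs back to back, since that puts the reporter on the membrane of resting HeLa cells even with your kind of promoter. Fuse one CRIB to dimericTomato instead, and also make a sandwich with a monomeric red protein between two CRIBs. Both still bring two domains together, so their advantage is an empirical one: they partly escape prelocalization. Expect cytosolic depletion near 30% for the dimer and 20% for the sandwich, compared with 15% for a simple fusion.

Check both unstimulated against free fluorescent protein, and set aside any with a pronounced rim. Then recruit the ITSN1 catalytic region for five minutes as a positive control, and take the better responder, most likely the dimer, into your screen.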